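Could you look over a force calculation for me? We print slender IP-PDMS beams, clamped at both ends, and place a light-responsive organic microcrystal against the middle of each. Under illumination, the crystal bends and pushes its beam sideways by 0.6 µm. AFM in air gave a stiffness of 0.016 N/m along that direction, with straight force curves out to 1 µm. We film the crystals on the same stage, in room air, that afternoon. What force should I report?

Use your measured stiffness directly: F = kδ = 0.016 N/m × 0.6 µm, or about 10 nN.

An air calibration misleads when beams like these are later submerged, since immersion can make them roughly six times softer. Your crystals push in air, just as the AFM did, so no correction applies. Your curves also cover the observed displacement. Keep the measured value even if a bending model without prestress predicts a softer beam, and report the force with the uncertainty from your calibration and tracking.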